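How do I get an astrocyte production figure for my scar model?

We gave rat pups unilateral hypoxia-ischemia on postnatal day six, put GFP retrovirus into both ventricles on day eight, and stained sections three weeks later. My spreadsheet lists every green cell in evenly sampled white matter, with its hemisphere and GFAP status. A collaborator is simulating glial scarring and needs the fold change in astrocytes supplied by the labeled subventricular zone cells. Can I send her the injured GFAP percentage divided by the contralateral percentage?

Best answer: Those percentages probably rest on unequal totals. Retrovirus marks dividing cells, mostly progenitors that this insult kills, so expect fewer green cells on the injured side even though the rare stem cells expand.

From your spreadsheet, calculate R, the injured white matter GFP count divided by the contralateral count. Send her R × (injured GFAP fraction / contralateral GFAP fraction) for each animal. If the total halves, a doubled share means no extra labeled astrocytes. Tell her that this figure covers only surviving descendants of cells infected around day eight.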